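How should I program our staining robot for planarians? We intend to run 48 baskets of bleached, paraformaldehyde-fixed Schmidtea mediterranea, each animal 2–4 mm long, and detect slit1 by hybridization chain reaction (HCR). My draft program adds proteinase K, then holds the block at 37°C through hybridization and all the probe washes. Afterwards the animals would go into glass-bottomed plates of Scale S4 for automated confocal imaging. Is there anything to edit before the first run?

**Best answer:** Make three edits, because that program would leave you scanning blank wells.

Fill the plates with 80% glycerol. In small, bleached S. mediterranea, Scale S4 wipes out the HCR label, however well the robot has done its job.

Next, add a cooling step. Keep the block at 37°C for the 30-minute prehybridization and the two hours with 10 nM probes. Then bring it down to about 23°C for four half-hour changes of HCR wash buffer. In these animals, that yields about threefold more slit1 signal than warm washing, although the reason is unsettled. If the block cools slowly, lift the baskets out and wash them on the bench.

Finally, swap the protease reservoir for DEEP-Clear S1, a depigmentation solution. Program 30 minutes at 37°C, followed by washes in 5× saline-sodium citrate with 0.1% Triton X-100. S1 makes the stain stronger and more uniform deep in the body, and digesting as well adds nothing. Delete the proteinase K line and leave your overnight, room-temperature amplification as it is.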